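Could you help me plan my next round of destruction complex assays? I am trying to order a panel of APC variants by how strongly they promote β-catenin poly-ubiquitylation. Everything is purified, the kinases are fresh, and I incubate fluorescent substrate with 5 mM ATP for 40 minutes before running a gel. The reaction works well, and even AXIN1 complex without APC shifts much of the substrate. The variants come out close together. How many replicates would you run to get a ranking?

Three independent experiments should do, once you slow the kinase. AXIN1 is consuming so much substrate that APC has little left to improve, and replication cannot lift that ceiling.

Put about 5 µM CHIR-99021 into every comparison reaction, including no APC, before your ATP, and stop at 30 minutes. This only partly blocks GSK3 and hits APC-free reactions hardest, so expect wild-type stimulation to approach sixfold. For a negative control, use kinase-dead GSK3β instead.

That dose is not widely validated, so first titrate 0 to 20 µM with constant DMSO, with and without wild type, sampling at 15, 30 and 60 minutes. Keep the largest fold difference that leaves both detectable baseline and unused substrate. Redo this if ATP or kinase concentrations change.

Define f as the proportion of β-catenin signal carrying more than two ubiquitins, then calculate [f(variant) − f(no APC)]/[f(wild type) − f(no APC)]. Check that phosphodegron blots and 60-minute samples agree. You will probably resolve tiers, and they may miss defects seen only in cells.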